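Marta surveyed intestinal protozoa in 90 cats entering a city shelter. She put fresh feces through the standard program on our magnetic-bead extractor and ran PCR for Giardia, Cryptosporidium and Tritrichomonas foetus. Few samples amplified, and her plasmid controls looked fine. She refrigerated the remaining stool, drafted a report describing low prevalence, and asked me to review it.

The low prevalence is not yet supported. Plasmids in clean buffer cannot show fecal inhibition, which can affect almost every direct extract, even from firm stools.

Marta should add equal amounts of unrelated control DNA to reactions containing each extract or water. ΔCt is the extract's Ct minus that run's water mean, and anything above 1 indicates inhibition.

If she finds it, she should wash fresh aliquots before lysis. Working in a fume hood with chloroform-resistant tubes, she mixes 100 mg of homogenized feces with 1 mL of chloroform:methanol (2:1) for 30 seconds, vortexes for 10 seconds, and centrifuges for 5 minutes at 2,000 rpm. She discards both liquids as halogenated waste, dries all solids at 40°C for 10 minutes or until solvent-free, and starts the kit.

Lipids dissolve while DNA mostly stays behind, typically saving three to four cycles. Evidence is limited to one platform, so she should confirm that ΔCt falls and known positives amplify no later. Extracts still above 3 need dilution or repurification before being called negative.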